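Dear student,

An inhibitor titration is meant to reveal which enzyme a cell relies on. Yet a sphingosine kinase 1 inhibitor may work only at high, unselective doses in ordinary serum, possibly because serum furnishes the enzyme's lipid product. The intended enzyme then gets too little credit. Any outside supply can spoil a deprivation experiment like this.

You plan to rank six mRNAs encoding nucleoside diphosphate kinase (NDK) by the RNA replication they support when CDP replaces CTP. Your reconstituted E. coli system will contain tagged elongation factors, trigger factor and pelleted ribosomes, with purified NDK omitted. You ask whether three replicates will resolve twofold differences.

That depends on whether your baseline really lacks the input, because an unnoticed supply compresses differences however often you measure them. Your purified components are the serum here: they can bring host NDK, and hence CTP, to every tube. Good and poor messages would look alike.

Choose your replicate number after cleaning. Drop trigger factor, which is unnecessary for translation and can hold abundant NDK activity despite stringent repurification. Put each remaining tagged protein through two stringent affinity columns, and wash the ribosomes twice in 0.33 M KCl with 1% Triton X-100. Translation yield may fall, so estimate your scatter from a pilot in the cleaned mix, with and without NDK mRNA.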